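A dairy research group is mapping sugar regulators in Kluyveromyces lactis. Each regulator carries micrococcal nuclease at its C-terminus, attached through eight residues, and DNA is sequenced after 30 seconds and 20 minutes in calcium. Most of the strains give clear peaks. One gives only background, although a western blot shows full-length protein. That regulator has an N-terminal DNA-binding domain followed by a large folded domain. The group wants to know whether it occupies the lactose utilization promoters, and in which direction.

The large folded domain lies between the DNA-binding domain and a nuclease with very little slack.

**1. Does the blank map show that the regulator is unbound?**

No. The domain may hold the enzyme beyond reach of DNA. Rebuild with about 33 mostly hydrophilic residues, including 3×FLAG between the partners, and make this the group's common cassette. Poor reach is an unproven explanation, and the length needs testing in this species, so compare both versions side by side.

**2. If the new fusion cuts both flanks, should the linker be trimmed to reveal direction?**

No. Trimming can preserve the symmetry or lose the signal again. Keep the long linker and move the nuclease to the N-terminus, beside the binding domain. Align strong motif matches by strand and look for one-sided cuts. Symmetry alone does not establish unoriented binding.

**3. Which digest should support the conclusions?**

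Use the 30-second digest. Late peaks with poor motifs may be stray cuts near real sites, which a free nuclease control cannot exclude. Test them independently, for example by chromatin immunoprecipitation.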